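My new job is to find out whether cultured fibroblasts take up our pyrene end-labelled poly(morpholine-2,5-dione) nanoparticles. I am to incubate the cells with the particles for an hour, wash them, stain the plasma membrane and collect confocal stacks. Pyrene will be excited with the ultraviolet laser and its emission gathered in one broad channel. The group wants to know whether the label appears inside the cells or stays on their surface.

Does anything odd about this label matter here? I remember that when these particles degrade in water, pyrene's third-to-first band ratio goes up from about 0.6, against the usual expectation, and that with proteinase K it peaks before breakdown is over. That matters to someone who is reading degradation from two narrow emission bands.

My detector pools those bands into a single intensity, and my question is where that intensity sits. I will never calculate a ratio, so I have no direction of change to misread and no use for a hydrolysed control or a peak time.

What I need are the normal imaging controls. Cells without particles will show me the ultraviolet autofluorescence, and singly stained samples will show any bleed-through. I will keep the laser power low, hold the settings constant, and inspect orthogonal sections to separate internal spots from those stuck to the membrane.

I will go ahead with ordinary confocal imaging and score above-background signal within the membrane outline as uptake of the label.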